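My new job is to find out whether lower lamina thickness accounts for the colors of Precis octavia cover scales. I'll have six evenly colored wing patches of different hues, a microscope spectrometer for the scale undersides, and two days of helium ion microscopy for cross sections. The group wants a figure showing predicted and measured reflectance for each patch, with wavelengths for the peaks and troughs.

An ideal film should give me spectral shape and color order. Exact positions need more care: Precis features can fall roughly 60 nm redward of predictions from sections, so fitted thickness comes out about 20 nm greater. That varies between labs, so I need my own comparison.

First I'll put a known film through both instruments and fix any error. For each cut, I'll tilt until the lamina's visible face flips from upper to lower, collecting at least twelve readings across three scales per patch. I'll model index 1.56 in air, averaged over my thicknesses and illumination cone.

Then I'll subtract predicted from observed peak and trough positions. Small differences around zero need nothing. If they keep one sign, even with overlapping error bands, I'll fit a wavelength offset on four patches. That's a reasonable first attempt, with no assurance of accuracy. It can't tell me whether scale optics or my inputs are responsible, so I'll report both thickness estimates. The offset goes into the figure only if it improves the other two patches.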